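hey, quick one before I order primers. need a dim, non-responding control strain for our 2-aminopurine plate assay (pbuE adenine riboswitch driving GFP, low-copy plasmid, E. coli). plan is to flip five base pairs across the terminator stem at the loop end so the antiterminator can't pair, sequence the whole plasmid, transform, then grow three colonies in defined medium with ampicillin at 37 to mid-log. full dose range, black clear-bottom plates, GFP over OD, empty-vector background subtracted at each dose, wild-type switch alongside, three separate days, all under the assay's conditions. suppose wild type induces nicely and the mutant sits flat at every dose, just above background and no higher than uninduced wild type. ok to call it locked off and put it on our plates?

The main thing to think through is whether a stem swap does what you want in this particular switch. The trick relies on keeping the terminator paired while removing its competitor's ability to pair. In pbuE, the terminator overlaps the aptamer, and the ligand-bound aptamer itself acts as the antiterminator. Swapping both partners at five positions should preserve the hairpin while spoiling that competing fold. It may also destroy ligand binding, which would matter if you needed a mutant that binds without switching, but you only need a dim non-responder.

Flipping pairs can change stacking and folding speed, so the terminator could become leaky. The switch also comes from Bacillus, and its behaviour depends on transcription timing in the host. Your proposed result answers both worries, because wild type induces in your E. coli and the mutant is no brighter than uninduced wild type. Working at the loop end also leaves the stem base and U tract alone.

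A flat trace could mean a broken reporter, but whole-plasmid sequencing covers unintended changes to the promoter, GFP and origin, and a signal just above background fits slight readthrough. You would not have strictly separated termination from reduced RNA stability or translation, though that distinction does not affect this control's job. The fluorescence of 2-aminopurine lies mainly in the ultraviolet, well away from GFP settings, and you subtract background at each dose anyway. Growth effects are unlikely to hide meaningful induction when wild type responds alongside it at the same doses.

Go ahead and order the primers as planned. If you get that result, I am confident that the risk of it misleading you is low, since you will have tested exactly the behaviour you need under the conditions where you will use it. It is fine to call it locked off in this assay and put it on your plates.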